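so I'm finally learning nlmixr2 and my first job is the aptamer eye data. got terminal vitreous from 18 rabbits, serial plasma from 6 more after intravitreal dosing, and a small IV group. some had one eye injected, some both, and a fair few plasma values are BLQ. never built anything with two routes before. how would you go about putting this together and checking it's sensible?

I'd build one model in stages, starting with vitreous draining directly into plasma. The dose row's cmt column handles the route.

1. Fit IV alone, comparing one and two compartments.
2. Fit pooled vitreous decay, starting volume near 1.5 mL. Terminal samples can't support many random effects.
3. Combine everything using left and right eye compartments with shared parameters, one dose row per injected eye and one ID per rabbit. Estimate bioavailability on the logit scale, with separate vitreous and plasma errors.
4. Keep BLQs using CENS=1 and DV equal to the LLOQ (M3). Try FOCEi with variability only on clearance, fixing IV parameters if unstable.
5. Run predictive checks by route, including the fraction BLQ.

Late plasma should parallel vitreous if ocular release is limiting, and bilateral dosing should double AUC. Otherwise, check dose rows and units first.

If plasma peaks later than predicted, drug may be lingering between vitreous and blood. Add a transit compartment and fit its rate with vitreal and IV rates fixed. Not every drug needs one, so keep it only if the rise and peak fit better.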